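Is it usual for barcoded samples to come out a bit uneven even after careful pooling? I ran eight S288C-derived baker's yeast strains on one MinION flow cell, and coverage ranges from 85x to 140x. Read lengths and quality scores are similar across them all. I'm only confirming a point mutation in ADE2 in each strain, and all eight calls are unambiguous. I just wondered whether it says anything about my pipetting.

That spread is completely usual, and your pipetting sounds fine. A range of 85x to 140x is only about 1.6-fold, and anything within about twofold is generally considered a well-balanced nanopore pool.

Even perfectly measured volumes won't give identical coverage. DNA quantification has some error, barcodes attach with slightly different efficiencies, and recovery varies between samples. Similar read lengths and quality scores across all eight also suggest that your preps were consistent.

Your lowest sample has far more depth than you need to confirm a point mutation, so with eight unambiguous ADE2 calls, you can record the strains as confirmed and pool the same way next time.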